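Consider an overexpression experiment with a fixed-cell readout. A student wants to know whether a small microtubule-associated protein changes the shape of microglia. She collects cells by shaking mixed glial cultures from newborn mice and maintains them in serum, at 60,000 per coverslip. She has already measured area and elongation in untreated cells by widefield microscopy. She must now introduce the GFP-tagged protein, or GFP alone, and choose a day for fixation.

The reputation of microglia would suggest mRNA, or a microglia-evolved AAV capsid followed by five to seven days of waiting. Permissiveness, however, depends on both capsid and culture conditions. In this preparation, the catalogue capsid AAV-DJ gives expression from an ordinary single-stranded genome within two days, so a week is about three times too long.

Order both constructs in AAV-DJ under the CBh promoter. Seed on collagen IV-coated glass in DMEM containing 10% FBS and 10 ng/mL CSF-1, and apply 5 × 10^4 vector genomes per cell. The volume is cell number times dose divided by titer, or 3 µL per coverslip at 10^12 genomes/mL. Fix two days later, within four days of plating. Expression should be modest and uniform, without detectable induction of inflammatory markers.

Support comes from one laboratory, and experience elsewhere is mixed. Test each lot at this dose and threefold either side, counting fluorescent cells. Because activation itself alters shape, also compare Nos2, Ptgs2 and Il1b in transduced and untreated cultures, using LPS as a positive control.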